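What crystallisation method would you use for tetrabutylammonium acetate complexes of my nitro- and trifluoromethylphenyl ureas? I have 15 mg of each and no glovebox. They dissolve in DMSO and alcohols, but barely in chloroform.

I'd use vapour diffusion, making the complex directly in chloroform. Ureas that barely dissolve alone often go in once acetate is present, because it breaks up their hydrogen bonding to each other. DMSO and alcohols compete with that binding, so keep them in reserve.

1. Dry the tetrabutylammonium acetate overnight under vacuum at room temperature. It is very hygroscopic, so weigh it quickly in a capped vial and make a 0.1 M stock, about 30 mg/mL, in chloroform passed through basic alumina. You don't need a glovebox.
2. Add 1.1 equivalents to 2 mg of urea, roughly 75 µL for a molecular weight of 300. Dilute to 0.3 mL and sonicate. Dissolution, often with a deeper yellow for nitro compounds, suggests binding. If solid remains, add dry acetonitrile dropwise.
3. Filter into a small tube and stand it in a tightly capped vial containing 2 to 3 mL of dry diethyl ether.
4. Set up two more trials, one in chloroform with pentane outside and one in acetonitrile with ether outside. Leave them for a week. Start with one urea and carry the best conditions over to the rest.

Oiling is the likeliest problem, usually from water or excess salt. Go back to exactly one equivalent, halve the concentration and diffuse in the fridge. Keep any oils, since scratching or seeding often starts them off. If free urea crystallises, increase the acetate to two equivalents. For a urea that still won't dissolve, try a minimum of DMF with ether diffusion. An intense red colour can indicate deprotonation, in which case favour the less polar solvents.

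Keep crystals under their mother liquor, transfer them straight into oil and collect cold. A proton NMR of a few spare crystals will show the ratio of urea to salt before you spend diffractometer time. If you fall back on alcohols and growth takes weeks, also check by fluorine NMR that the CF₃ signal near −60 ppm is still there. In wet solvent, a CF₃ para to the urea NH may slowly hydrolyse to COOH, possibly helped by the basic acetate.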